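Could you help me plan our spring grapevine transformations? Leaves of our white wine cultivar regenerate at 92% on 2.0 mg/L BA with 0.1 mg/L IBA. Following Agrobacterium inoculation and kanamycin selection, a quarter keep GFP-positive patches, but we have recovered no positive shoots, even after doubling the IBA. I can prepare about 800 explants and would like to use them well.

Spend them on finding hormones that work after infection and under selection. Performance on clean leaves cannot establish that, and the auxin itself may need replacing.

1. Assign 150 explants each to 2.5 mg/L BA with 0.3, 0.4 or 0.5 mg/L IAA. Wider spacing could skip the response.
2. Assign 150 each to 2.0 and 3.0 mg/L BA with 0.4 mg/L IAA, and the last 50 to your original medium.
3. Hold those hormones constant from preculture through shoot formation. Retain your basal medium and infection conditions, and distribute each treatment across batches and at least four plates.
4. After co-cultivation, wash with timentin and culture on 150 mg/L timentin and 50 mg/L kanamycin, transferring fortnightly. Give two dark weeks, then about four in light.
5. Choose the medium with the most independent fluorescent shoots per explant inoculated.

These doses are tentative and come from a single cultivar, so repeat your best treatment alongside its neighbors. Many shoots will fail to become plants, and about 2% confirmed plants would be a very good outcome.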